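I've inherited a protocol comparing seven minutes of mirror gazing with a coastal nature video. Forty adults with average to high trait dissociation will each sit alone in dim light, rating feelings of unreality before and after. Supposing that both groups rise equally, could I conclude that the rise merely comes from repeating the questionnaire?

That would treat the comparison activity as doing nothing. An active control can match a working treatment and make both look like background. Plain buffer bursts some red blood cells, while added protein probably shields them, so a mildly damaging protein can read just like its blank.

My video could likewise match the mirror, and I'd be writing off two real inductions as an artefact.

Solitary, passive nature viewing in dim light raises depersonalization/derealization in precisely this population, so no, I couldn't. I'll have controls read a neutral factual article for the same seven minutes in the same light. That appears to produce little unreality, although absorption can rise and needs its own score. If the readers stay level, questionnaire repetition won't explain the others' rise.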